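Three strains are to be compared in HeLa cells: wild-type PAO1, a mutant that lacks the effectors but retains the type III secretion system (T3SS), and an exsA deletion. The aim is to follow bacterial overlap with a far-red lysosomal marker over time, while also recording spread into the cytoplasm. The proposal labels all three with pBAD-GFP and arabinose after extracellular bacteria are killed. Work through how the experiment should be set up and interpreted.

First, move both secretion-competent strains to a T3SS-promoter GFP reporter.

**1. Why change those two labels and leave the third?**

Arabinose with pBAD-GFP decreases PAO1 effector secretion in broth. In corneal cells, it also leaves fewer bacteria visibly spreading than the reporter does, most plausibly through weaker secretion during infection. The exsA deletion stays in vacuoles. HeLa cells could show a similarly reduced contrast, and the reporter is cheap insurance. The effectorless mutant can activate it, whereas the exsA deletion cannot, and pBAD-GFP is one acceptable label for that strain.

**2. How can the infection be run and scored?**

A reasonable starting schedule is to infect at a multiplicity of 10. At 3 hours, replace the medium with medium containing 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. Between 3.5 and 3.75 hours, add arabinose to 1% in the exsA wells only. Collect images every hour from 4 to 20 hours, and score overlap and spread only in invaded cells. Reporter-carrying bacteria with their T3SS off are invisible, which may make spread seem more frequent than it is overall.

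**3. What would justify one inducible label for all three?**

Induction would have to leave both secretion and spread unchanged. Normal host killing is insufficient, since wild type kills corneal cells at a similar rate under either label. Set up six wild-type cultures: plasmid-free, reporter and pBAD-GFP, each with and without arabinose. Grow them for 5 hours at 37°C in tryptic soy broth supplemented with 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA. Compare density-normalized supernatant proteins on a gel. Infect HeLa cells under the same six conditions, and score spread with one GFP-independent stain that separates intracellular from extracellular bacteria.

Unless both checks pass, keep the reporter in wild type and the effectorless mutant, and present their lysosomal overlap as that of T3SS-expressing bacteria.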